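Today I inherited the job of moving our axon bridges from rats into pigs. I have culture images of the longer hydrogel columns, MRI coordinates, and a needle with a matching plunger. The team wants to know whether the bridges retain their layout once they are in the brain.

Holding the plunger still covers release, but what about the journey down? Tissue can enter even a 420 µm bore and crumple the bridge. I need a snug, sterile polymer sheath with a heat-sealed tip, pre-slit three times. I'll reach depth, clamp the needle, draw the sheath back until it tears, and only then withdraw over the immobilised plunger. The track will be wider, and qualitative rat evidence may not transfer. I'll tune the seal in gel, then compare freshly implanted bridges with their culture images.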